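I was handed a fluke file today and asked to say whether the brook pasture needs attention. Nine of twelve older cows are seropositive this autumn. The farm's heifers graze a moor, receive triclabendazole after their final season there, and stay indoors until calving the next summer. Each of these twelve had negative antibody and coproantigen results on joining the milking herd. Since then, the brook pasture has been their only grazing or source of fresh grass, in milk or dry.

Those negative results on joining the herd are what settle this for me. They came months after treatment and housing, long enough for any surviving moor flukes to have shown themselves. These animals began adult grazing uninfected and without antibodies.

Had they come off the moor untreated and untested, I would hesitate. A handful of long-lived flukes can apparently keep many cows positive for years, and I would need antibody levels by age, faecal results and a negative group to follow before naming a pasture. Here I already have negative animals that turned positive, and there is no separate dry-cow field to account for it. I cannot say in which summer each cow was infected, but that does not change the location.

I will report that the brook pasture has been transmitting fluke, with no further sampling needed to establish the source. I will recommend fencing off the wet banks, agreeing adult treatment and milk withdrawal with the vet, and keeping the heifer programme. We can follow bulk milk antibodies to see whether this works.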